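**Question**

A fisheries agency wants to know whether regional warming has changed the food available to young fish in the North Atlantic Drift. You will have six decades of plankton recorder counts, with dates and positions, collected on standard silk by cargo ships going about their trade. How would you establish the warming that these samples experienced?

**Model answer**

The record pools unlike places in uncontrolled proportions, and changing proportions can imitate or conceal an effect. In fly wings, slow-growing mutant cells cover more tissue in females, for unknown reasons, so a female-rich batch can resemble a successful rescue.

Warm and cold waters are the two sexes here. Recorder locations in the Drift cool while the province warms, probably because routes shift, so borrowing the regional rate would assign these samples warming that they lack.

Adjusting for latitude and month is insufficient. I would use one gridded product to build two temperature datasets: sampled cells and months, weighted like the counts, and all cells and months. I would fit month, centred latitude and year to each, then compare year slopes and intervals. If they differ, I would report food trends for the sampled waters without ascribing them to regional warming.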